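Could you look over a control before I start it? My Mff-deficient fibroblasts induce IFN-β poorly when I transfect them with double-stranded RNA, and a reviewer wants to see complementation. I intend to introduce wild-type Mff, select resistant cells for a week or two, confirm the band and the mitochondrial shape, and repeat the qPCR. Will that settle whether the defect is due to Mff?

I would skip selection. Stably expressed wild-type Mff can accumulate too much phosphorylation at serine 146, the AMPK site that inhibits its support of MAVS. Since that form still drives fission, your line could pass both checks and induce little more IFN-β than the knockout.

Instead, lipofect about 1.25 µg of Mff plasmid per well of a six-well plate. Give parental and knockout controls matching empty vector, and leave some wells of each unstimulated. Keep the cells fed. Roughly a day later, transfect low-molecular-weight poly(I:C) at 1 µg/mL, then collect RNA after eight hours. Look for IFN-β above the vector-only knockout, together with MAVS puncta.

Blot parallel wells for phosphorylated and total Mff, aiming for a ratio near the parental one. This is your real quality check, especially as the evidence is narrow and nobody knows why stable expression raises phosphorylation.

Should the reviewer insist on stable cells, make S146A, with wild type, S146D and vector for comparison. Expect S146A to restore cytokine induction, though without normal metabolic control.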